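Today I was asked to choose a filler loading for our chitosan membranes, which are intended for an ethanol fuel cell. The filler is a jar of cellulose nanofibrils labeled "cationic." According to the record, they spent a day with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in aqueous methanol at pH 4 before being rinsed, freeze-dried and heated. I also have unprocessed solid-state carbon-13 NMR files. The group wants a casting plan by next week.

A quick loading series could credit cationic groups with effects that come from bare cellulose. This filler was rinsed before it was heated, and after a pH 4 bath that can remove practically all the silane, probably because little has condensed. I will first look for alkyl signals at 12–33 ppm. If they are missing, I need a new batch, and the essential change is to react at pH 8.

For each gram of dry cellulose, I will give 33 g of 3 wt% suspension a 30-minute stir in 133 mL methanol. In a second flask, 83 mL of the 42 wt% methanolic silane goes into 333 mL water, followed by enough dilute sodium hydroxide to reach pH 8. That flask stirs for two hours at room temperature. I will then pour the two together, check the pH again and leave them stirring, unheated, for 24 hours. Afterward I will centrifuge, wash well with water and freeze-dry. Curing can take one to three hours at 110–150 °C, and with no known optimum I will start gently.

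The recipe is established for only one kind of fibril, so mine must pass its own check. An ethanol-washed portion should show the alkyl signals and a positive zeta potential, while untreated fibrils should lack those signals and read negative. Neither result proves grafting. I also want electron micrographs after redispersion, because this route leaves particles of roughly 10 µm and the dried fibrils separate poorly.

Only then will I cast, including unfilled chitosan and untreated fibrils at matching loadings. Retained charge does not guarantee a better cell. The filler may stiffen the membrane and slow ethanol crossover while barely changing conductivity and reducing power, possibly through agglomeration. I will measure power before recommending any loading.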